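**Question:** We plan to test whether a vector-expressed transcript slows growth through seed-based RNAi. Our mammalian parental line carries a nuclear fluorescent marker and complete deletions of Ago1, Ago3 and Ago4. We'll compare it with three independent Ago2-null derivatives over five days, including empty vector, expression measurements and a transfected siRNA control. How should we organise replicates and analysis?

**Best answer:** Clonal quirks are the usual worry, but three independent derivatives address that.

You are disabling one part and reading an outcome that a substitute might sustain, much as a lipid anchor holds a poorly assembling lamin protein at the nuclear rim. In ordinary cells, Ago2 loss can block transfected siRNAs yet spare expressed shRNAs, probably through other Argonautes. Reports differ, so people using such cells should check with expressed controls.

That substitution requires another Argonaute, however, and your derivatives have none of the four left. Go ahead as planned. Run three independent experiments, each including the parent and all clones. Normalise growth to empty vector within each line, and test the genotype-by-transcript interaction. Undiminished slowing at comparable expression argues against RNAi.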